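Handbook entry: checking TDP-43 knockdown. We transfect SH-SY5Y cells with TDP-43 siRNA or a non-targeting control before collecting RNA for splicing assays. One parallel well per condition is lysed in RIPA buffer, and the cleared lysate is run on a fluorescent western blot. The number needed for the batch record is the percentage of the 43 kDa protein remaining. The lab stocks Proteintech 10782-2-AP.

1. Identify the band required. This antibody can miss the scarce endogenous 35 kDa fragment, for which Abcam ab57105 is the first choice. Results differ between labs, so compare both before any fragment work.
2. Use the stocked 10782-2-AP with an anti-rabbit secondary, because this record needs only full-length protein, which it detects well.
3. Keep the 43 kDa band unsaturated, since a clipped control understates knockdown.
4. Subtract local background and divide by the loading control to correct for unequal loading. Report the result as a percentage of the non-targeting control.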